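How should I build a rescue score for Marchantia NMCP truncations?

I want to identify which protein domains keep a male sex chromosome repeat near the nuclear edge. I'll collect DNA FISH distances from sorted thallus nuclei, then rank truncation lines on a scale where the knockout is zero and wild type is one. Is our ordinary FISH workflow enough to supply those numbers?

Each distance comes from a nucleus with visible signal, and routine formaldehyde fixation hides this repeat in the knockout. You would lose your zero, and possibly poorly rescuing lines too. Fixing thalli in 0.1% formaldehyde restores knockout detection. Check each truncation for intact nuclei, report its labelled fraction, and probe chromosome spreads before treating any blank as a deletion. Using mean distances, calculate (knockout − line)/(knockout − wild type). Build the ranking only from lines and controls fixed at 0.1% for the same time and at the same temperature.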